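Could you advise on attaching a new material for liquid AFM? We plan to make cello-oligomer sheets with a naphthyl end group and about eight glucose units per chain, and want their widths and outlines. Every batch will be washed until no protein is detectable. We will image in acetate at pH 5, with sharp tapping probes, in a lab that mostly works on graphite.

Leftover enzyme masquerading as particles is the common concern, and your washing should take care of it.

I would look harder at the need to adsorb a self-assembled object before seeing it. What appears can then depend on the surface underneath, probably because surfaces remodel assemblies or favour some over others.

A close relative of your material, with p-nitrophenyl ends and about six units, behaves this way. It shows rigid sheets on hydrophilic mica, but soft, rounded, poorly tracked features on graphite, at nearly the same height. For your chains this is only a suspicion, but graphite alone could leave you attributing roundness to the naphthyl group.

Split one batch between both supports first. For mica, follow the preparation that works for the relative: dry 60 µL at 4 mg/mL in water on 1 cm² for 16 hours, rinse, and rehydrate in 50 mM acetate. Dilute, never-dried adsorption is unproven. Treat the graphite alike, then compare outlines, trace against retrace, and repeat scans, since matching heights settle nothing. If the pattern carries over, only mica should give firm, reproducible edges, and you should use it for every batch.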